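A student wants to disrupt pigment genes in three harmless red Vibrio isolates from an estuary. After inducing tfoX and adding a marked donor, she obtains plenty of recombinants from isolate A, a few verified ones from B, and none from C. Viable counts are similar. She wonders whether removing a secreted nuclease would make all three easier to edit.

Transformant counts depend on two regulators, TfoX and QstR, and inducing the first does not guarantee enough of the second.

1. What should she try first? She should compare inducible tfoX-qstR, tfoX and empty vector at equal donor amounts, scoring transformants per viable cell in replicate. Nuclease removal takes longer and cannot activate uptake genes.

2. Which isolate is likeliest to benefit? B is, because its machinery works weakly. A has little to gain, and C may remain negative.

3. What would a large increase mean? It would suggest, without proving, that QstR was limiting. Such rescue is little documented, so she must measure it.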